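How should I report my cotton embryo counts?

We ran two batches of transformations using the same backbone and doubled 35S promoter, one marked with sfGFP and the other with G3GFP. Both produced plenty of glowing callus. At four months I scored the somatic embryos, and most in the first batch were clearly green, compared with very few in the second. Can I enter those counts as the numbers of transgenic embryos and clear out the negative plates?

Those counts could label real transformants as failures. G3GFP can match sfGFP in callus and then pale as embryos differentiate. Your bright sfGFP embryos show that the promoter works at this stage, so suspect the variant.

Keep the plates and test dim embryos by PCR and western blot. Compare callus and stage-matched embryos from several independent lines at fixed settings, subtracting empty-vector background. If G3GFP loses brightness relative to sfGFP across lines, use sfGFP or Clover next time. That check matters because the evidence comes from one cultivar.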